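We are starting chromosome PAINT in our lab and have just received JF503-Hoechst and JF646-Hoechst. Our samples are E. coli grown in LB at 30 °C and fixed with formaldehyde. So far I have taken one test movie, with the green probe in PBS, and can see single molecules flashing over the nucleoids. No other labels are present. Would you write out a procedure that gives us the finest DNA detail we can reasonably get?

The brightness of a bound rhodamine–Hoechst probe depends on the solution around it, and brightness largely sets localisation precision. Flashes appear in PBS because binding alone creates them, but they carry more photons in Tris with cysteamine (MEA). Changing the buffer is therefore your main improvement. JF503-Hoechst benefits most, with precision improving about as much as it would from twice the signal.

1. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes and wash them.
2. On the day, mix 100 mM Tris, 100 mM MEA and 10 mM NaCl. Adjust to pH 8.0 once the MEA has dissolved, and leave out oxygen scavengers. Thiols darken many dyes, but these probes keep similar event lengths, so do keep the MEA in.
3. Begin with 400 pM probe and work up towards 800 pM, stopping while spots are still separate. The best level varies with growth and sample preparation.
4. Acquire 10,000–15,000 frames in HILO at 1–5 kW/cm². Use 20–30 ms exposures to suit events lasting around 20–50 ms.
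5. Record one set of cells in both PBS and the new buffer without changing probe concentration or settings. Wash at least three times at the exchange. Compare photons per frame and nearest-neighbour (NeNA) precision while the localisations are still unmerged.
6. Look for shortened events, which could signal induced blinking, and make sure the localisation rate holds steady.
7. Merge consecutive localisations and render the image.

Support for this recipe comes from fixed E. coli, so do not count on it for live cells or other dyes. It also differs from PBS in pH, salt and buffer species, and you would need a matched MEA-free control to credit the thiol itself. Should you ever add PAmCherry for PALM, move to thiol-free 150 mM Tris at pH 8.0, because reducing conditions can impair that protein.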